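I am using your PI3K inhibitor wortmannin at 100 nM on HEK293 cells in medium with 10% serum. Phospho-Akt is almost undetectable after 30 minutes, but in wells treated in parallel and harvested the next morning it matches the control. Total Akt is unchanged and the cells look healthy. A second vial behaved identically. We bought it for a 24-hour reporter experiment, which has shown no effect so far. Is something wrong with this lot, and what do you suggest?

Your results point to a good lot, since nearly complete loss of phospho-Akt at 30 minutes is what 100 nM wortmannin should do. The difficulty is that wortmannin is very short-lived in culture medium, where it reacts with amino acids and serum components. Although it binds PI3K irreversibly, cells make new enzyme once the free drug is gone, and signaling recovers within hours. Your reporter was probably uninhibited for much of the 24 hours, so the negative result doesn't yet rule out a role for PI3K.

For the next experiment, we suggest the following:

1. Switch to a stable inhibitor. Our first choice would be pictilisib (GDC-0941), testing 0.1, 0.3 and 1 µM, with ZSTK474 at about 1 µM as a good alternative. LY294002 at 10 to 20 µM also lasts longer, but it inhibits other targets, including BET proteins, which can confound transcriptional reporters.
2. Add the inhibitor 30 to 60 minutes before any stimulus and leave it on, with matched DMSO at 0.1% or less in all wells.
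3. Check phospho-Akt and total Akt in parallel wells at 1, 8 and 24 hours. Use the lowest dose that maintains suppression. Some recovery through feedback can occur even with a stable drug.
4. Include a constitutive control reporter and look at its raw values, because sustained PI3K inhibition can reduce growth and protein synthesis and distort the ratio.

If you need to use wortmannin, shorten the experiment to about 4 to 6 hours and redose every 1 to 2 hours, or measure reporter mRNA at an early time. Dilute it from frozen DMSO aliquots immediately before each addition. Raising the dose buys little extra time and brings in other kinases.

If phospho-Akt stays suppressed for the full 24 hours and the reporter still doesn't change, despite responding to its positive control, it is probably independent of PI3K under your conditions.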